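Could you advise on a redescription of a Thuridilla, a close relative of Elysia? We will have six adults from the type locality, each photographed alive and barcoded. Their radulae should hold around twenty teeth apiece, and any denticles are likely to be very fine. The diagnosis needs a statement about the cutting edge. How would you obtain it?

Misidentification is the usual fear in a redescription, but your locality, photographs and barcodes cover that well.

I would think harder about describing twenty successive structures as though they were one. Repeated parts need not match, and agreement among neighbours says little about the far end of a row. A feature that is both patchy and tiny tends to be written down as absent. For you, a glance at the teeth around the working position could put "smooth" in the diagnosis, and the next person to find denticles might think they had a new species.

In Elysia, smooth and denticulate teeth can share a radula, even with a smooth active tooth and a denticulate old one. Nobody knows why, and few animals underlie the observation. For your Thuridilla it is only a suspicion.

To check, mount all six radulae sideways and follow every exposed, fully formed edge under the scanning electron microscope, through the ascending limb and right down the descending one. Log each tooth by position as denticulate, smooth after tilting, or unscorable. Write "smooth" only if neither limb shows denticles, and give your coverage and resolution. If an animal has both states, figure both with their positions, and rest the diagnosis on other anatomy and DNA.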